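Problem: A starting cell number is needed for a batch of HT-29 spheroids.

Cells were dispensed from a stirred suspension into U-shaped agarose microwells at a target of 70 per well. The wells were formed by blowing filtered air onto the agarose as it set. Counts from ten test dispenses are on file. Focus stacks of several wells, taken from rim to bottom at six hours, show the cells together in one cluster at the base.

Take the mean of the ten dispense counts and use it as the starting number. Record it alongside the target of 70, with the standard deviation of the counts, the number of wells imaged and the six-hour time point.

The delivered count overstates the starting number when cells fail to reach the aggregate. That is a concern when a solid mold has been pulled from the gel, even a polished or coated one. The resulting roughness can hold perhaps a tenth to a half of the cells on non-adhesive agarose, most of them for days, although that estimate is loosely supported. In such wells the seeded number is only an upper bound until the walls have been inspected.

These wells set under a stream of air, so nothing was withdrawn that could tear them. The existing stacks also cover the full wall and place the cells in the cluster. There is nothing to subtract and no reason to recast the plate. Enter the delivered count and continue with the experiment as planned.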